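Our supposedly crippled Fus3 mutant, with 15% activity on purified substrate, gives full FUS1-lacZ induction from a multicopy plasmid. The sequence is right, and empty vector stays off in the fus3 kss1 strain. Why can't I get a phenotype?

Overexpression is probably hiding the defect. A multicopy plasmid can supply enough of a 15% active kinase to saturate FUS1 induction.

1. Integrate mutant and wild type under the native promoter in your fus3 kss1 strain, or use CEN plasmids for a quicker answer. Compare protein levels by Western.
2. Avoid saturating the reporter. Try roughly 1 nM to 10 µM alpha factor (about 100-fold less for bar1 cells), sampling at 30, 60 and 90 minutes.
3. Include kinase-dead K42R. If it also induces, your signal isn't reporting Fus3 catalysis.

If the single-copy mutant still looks normal, try halo and quantitative mating assays, since arrest through Far1 may need more activity than transcription does. Your purified substrate may also exaggerate the defect if it lacks the docking interactions used in cells.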